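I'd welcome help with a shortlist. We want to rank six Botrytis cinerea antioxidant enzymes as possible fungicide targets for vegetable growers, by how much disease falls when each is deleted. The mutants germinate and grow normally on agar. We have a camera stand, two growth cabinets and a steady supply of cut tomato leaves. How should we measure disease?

You're valuing defences whose worth depends on what attacks them. In an undemanding test, important and trivial ones tie. Yeast that store only steryl esters hardly miss the fat-droplet protein seipin until warmth exposes the defect, probably partly by giving them more fat to handle.

Those handy tomato leaves could produce such a tie, and you would discard good targets. Botrytis detoxification mutants often look nearly normal on them while faltering on attached leaves of other species. A gentler oxidative burst might explain this, but hasn't been demonstrated.

Fill the cabinets with bean, Nicotiana benthamiana and Arabidopsis, and inoculate all strains together on attached leaves, using 100,000 ungerminated conidia/mL. Allow three runs of five plants per host. At 48–60 hours, record lesion frequency and area relative to the parent. Fit strain × host, and rank within hosts if the interaction holds. Finally, put the leading candidates on normal and burst-impaired Arabidopsis, looking for proportionally greater recovery than the parent shows before attributing their defects to host oxidants.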